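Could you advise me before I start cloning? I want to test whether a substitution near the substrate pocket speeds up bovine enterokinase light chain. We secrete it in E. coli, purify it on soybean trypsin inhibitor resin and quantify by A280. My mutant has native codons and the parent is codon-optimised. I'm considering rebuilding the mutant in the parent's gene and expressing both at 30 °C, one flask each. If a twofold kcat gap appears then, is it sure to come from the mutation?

No, although you should rebuild it. With unmatched codons or temperatures, this enzyme's apparent kcat can differ severalfold without any mutation, even after your resin. Matching removes that confound, but single flasks conceal batch variation, and matched ratios can still reverse between conditions.

Make at least two independent preparations of each protein, keeping host, induction and purification identical. Compare kcat/Km alongside kcat, using titrated active sites if possible, and repeat the pair at 37 °C. Claim the improvement only if it exceeds the variation among preparations at both temperatures.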